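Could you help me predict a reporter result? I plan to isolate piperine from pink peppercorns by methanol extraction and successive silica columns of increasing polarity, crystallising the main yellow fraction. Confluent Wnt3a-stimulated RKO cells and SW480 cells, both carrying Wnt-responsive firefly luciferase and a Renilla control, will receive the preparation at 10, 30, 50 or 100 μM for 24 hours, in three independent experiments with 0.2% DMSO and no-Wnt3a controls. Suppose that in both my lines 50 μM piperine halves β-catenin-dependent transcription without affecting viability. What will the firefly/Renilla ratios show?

The starting material decides this prediction. Pink peppercorns are normally the fruit of Schinus molle or Schinus terebinthifolia, in the cashew family. They are unrelated to Piper nigrum, which gives black, white and green pepper, and they are not a source of piperine. Unless yours are actually ripe red Piper nigrum berries sold under that name, there will be essentially no piperine to isolate.

You could still obtain a yellow fraction, because Schinus fruit contains flavonoids and other phenolics alongside its terpenoids. Neither colour nor crystallisation would identify it as piperine, and concentrations calculated from piperine's molecular weight would be wrong. That material might be inactive, affect Wnt signalling in its own right, harm the cells or inhibit a luciferase directly. Your vehicle and no-Wnt3a controls would not reveal that you were testing a different compound.

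The fix is to extract black or white pepper, which contains roughly a few percent piperine by weight, or to buy the pure compound. Check any isolated material against an authentic standard by HPLC and confirm it by NMR or mass spectrometry, where the protonated molecule should appear at m/z 286.

With authentic piperine, your supposition predicts a firefly/Renilla ratio at 50 μM of about half the DMSO value in both lines, provided Renilla stays steady and the stimulated RKO signal is well above its no-Wnt3a baseline. The lower doses would probably inhibit less and 100 μM more, although one point does not fix the curve.

As the experiment is written, however, you have no reason to expect that halving. The ratios will report the activity of an unidentified Schinus preparation, staying near vehicle values if it is inactive, and any fall could not be attributed to piperine.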